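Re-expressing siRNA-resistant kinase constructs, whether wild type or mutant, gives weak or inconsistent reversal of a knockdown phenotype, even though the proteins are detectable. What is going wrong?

Since wild type also fails, my first suspicion is that part of the phenotype is off target. Test two or three independent siRNAs at about 1 to 10 nM. If they deplete the kinase equally well without giving the phenotype, your original siRNA is probably responsible.

If they agree, uneven expression is the likeliest cause. A western can look fine when a few cells make far too much protein and the rest make none. Stain for the tag and score the phenotype in low to moderate expressers. If those are rescued, move to a stable, doxycycline-inducible pool, titrate to endogenous levels and induce before knockdown, since established phenotypes may not reverse. Check that the construct's level holds up with the siRNA present.

Otherwise, the protein may not be functional, because of the tag or the isoform. Try an untagged version of the isoform your cells express, and check localisation and substrate phosphorylation.

If it remains ambiguous, use CRISPR knockout or a degron as an independent test. Hold off interpreting the mutants until wild type rescues reliably.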